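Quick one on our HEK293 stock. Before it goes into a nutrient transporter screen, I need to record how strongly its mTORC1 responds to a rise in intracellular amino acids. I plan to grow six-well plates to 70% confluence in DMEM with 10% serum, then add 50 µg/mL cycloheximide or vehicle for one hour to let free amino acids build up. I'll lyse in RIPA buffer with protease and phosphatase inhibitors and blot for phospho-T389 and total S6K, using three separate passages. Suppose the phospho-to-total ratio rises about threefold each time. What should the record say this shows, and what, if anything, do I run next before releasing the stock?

Your blot measures the share of S6K phosphorylated at T389 after cycloheximide. To call that an amino acid response, you need the phosphorylation to reflect mTORC1, and the change in mTORC1 to come from amino acids.

The first link is sound. T389 is a standard mTORC1 site, your inhibitors protect it during lysis, and dividing by total S6K allows for changes in its abundance. Full medium with serum gives a fairly high baseline, which could compress the response, but a threefold rise shows there was room to move. Three passages establish that it repeats.

The second link is weaker. Stopping translation does let amino acids accumulate, but it also stops the replacement of short-lived proteins. One of these, REDD1, restrains mTORC1 and turns over within minutes, so an hour of cycloheximide can release that brake. Both routes raise the same band, and repeating the experiment cannot tell you how much each contributed. Rapamycin would not separate them, since both pass through mTORC1. Measuring the amino acid pool would show that it rose, without showing that the rise caused the signal.

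This matters because a transporter screen depends specifically on cells sensing amino acid supply. The direct way to test that is to change the supply while translation continues, keeping serum constant so that growth factors cannot explain the difference. The serum needs to be dialyzed, because ordinary serum brings its own amino acids.

Record that “cycloheximide raises S6K T389 phosphorylation about threefold in three passages, consistent with mTORC1 activation; amino acid contribution undetermined.” Loss of a short-lived inhibitor is a real risk, though unproven in your stock. Before release, run 50 minutes of amino acid withdrawal followed by 20 minutes of add-back, in constant dialyzed serum without cycloheximide, and record that response as the stock's amino acid responsiveness.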